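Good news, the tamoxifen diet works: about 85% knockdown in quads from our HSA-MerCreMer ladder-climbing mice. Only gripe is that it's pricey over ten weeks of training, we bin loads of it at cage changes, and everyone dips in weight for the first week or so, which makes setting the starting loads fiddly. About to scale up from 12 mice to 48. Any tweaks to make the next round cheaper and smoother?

The biggest saving is to feed tamoxifen only before training, since recombination is permanent. It also helps confine deletion to existing fibers, as training activates satellite cells and HSA can switch on as they differentiate. That may not happen in every line, so check sorted differentiating progenitors for recombination before calling a result from continuously fed mice fiber-intrinsic.

1. Give every group, including Cre-only controls, two to three weeks of diet, then two to three weeks of normal chow. Set starting loads once weights have stabilized.

2. Soften the dip, which is mostly food aversion, by offering moistened pellets with a little sucrose or ordering a sweetened formulation. Weigh daily for the first week.

3. Put out about 4 to 5 g per mouse per day, topping up twice weekly. Keep the stock cold, dry and dark.

4. Check the shorter schedule in three or four untrained mice before committing all 48, as your 85% reflects prolonged feeding.

The catch is that satellite cells fusing during training bring in unrecombined nuclei. Expression could creep back, so compare knockdown in trained and sedentary quads at the end. If even modest re-expression would spoil the experiment, keep a separate cohort and its controls on the diet, treat it as possible deletion in progenitors too, and base load increases on performance rather than body weight.

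Cheaper still, if your protocol covers it, is injecting 2 mg intraperitoneally in corn oil daily for five days, with the same washout. It takes more handling, but dosing is consistent and there is no chow to bin.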